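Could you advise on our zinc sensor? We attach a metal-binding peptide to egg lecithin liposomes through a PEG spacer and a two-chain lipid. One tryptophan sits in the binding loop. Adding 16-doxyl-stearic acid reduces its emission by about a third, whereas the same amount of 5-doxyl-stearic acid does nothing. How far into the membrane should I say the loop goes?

It may not enter at all. The chain carrying the 16-doxyl label is flexible and probably brings it up to the interface, so your result is compatible with a loop in water. An embedded tryptophan would normally feel both labels. Leave out any distance and follow this plan.

1. Give priority to acrylamide titrations of the sensor alone and on liposomes, with 290 nm excitation. Fit I₀/I = 1 + Ksv[Q], where I₀ and I are intensities without and with acrylamide at concentration [Q]. Insertion should cut Ksv sharply. Repeat with lipid-free peptide, since a modest drop can occur without attachment.
2. See whether liposomes make the emission brighter and bluer, as insertion usually does.
3. Establish attachment separately, because detached sensor is also accessible. Add peptide to liposomes stained with di-8-ANEPPS and look for a saturable change in the 455/525 nm excitation ratio, read at 670 nm.
4. Verify that both spin labels incorporated, as the chain-bending explanation is only inferred.

If the sensor attaches, stays accessible and shows no blue shift, place its tryptophan at or just above the headgroups.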